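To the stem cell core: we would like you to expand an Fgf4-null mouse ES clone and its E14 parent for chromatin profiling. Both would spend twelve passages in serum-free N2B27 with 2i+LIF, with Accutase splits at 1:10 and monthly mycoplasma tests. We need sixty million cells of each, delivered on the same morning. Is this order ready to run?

Thank you for the details. The part we would query is that an edited line inherits its parent's medium and split ratio for a long expansion. Being dispensable for self-renewal only means that cells can stay undifferentiated without a gene. It doesn't promise that they will multiply at the usual rate, and any shortfall compounds with each passage.

Your knockout would be diluted tenfold each time, whether or not it had grown tenfold. We could reach delivery day with plenty of E14 and a fraction of the mutant cells, and wrongly blame the clone.

Fgf4-null ES cells can slow severely over long periods in serum-free 2i+LIF, even with MEK inhibited. The cause is unknown, and the observation comes from one background, so we would have to measure its extent in yours.

We propose growing the mutant from the outset on fibronectin in 2i+LIF plus 10% fetal bovine serum, keeping 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Since you will compare chromatin closely, we suggest the same history for E14. Serum may not restore the full rate, so splits will follow our counts. With those amendments we can start, and we will remove the serum at least one day before harvest so that its signals interfere less with your profiles.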